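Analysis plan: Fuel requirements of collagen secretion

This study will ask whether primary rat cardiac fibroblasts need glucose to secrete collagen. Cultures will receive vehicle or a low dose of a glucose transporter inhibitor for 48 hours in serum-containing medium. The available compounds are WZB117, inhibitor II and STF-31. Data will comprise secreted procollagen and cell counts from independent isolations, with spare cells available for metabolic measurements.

Dose selection will precede any interpretation of procollagen, because a nonlethal dose need not spare respiration. In short, serum-free assays of activated human CD4+ T cells, WZB117 decreases oxygen consumption at 1 µM but abolishes glycolysis only at 100 µM. Inhibitor II also alters respiration there, while STF-31 spares it but fails to inhibit glycolysis at up to 100 µM. Results are mixed across laboratories, and the respiratory effect is not established for fibroblasts, serum or long exposures. We will therefore assess each compound ourselves.

1. We will obtain baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) in flux medium supplemented with 1 mM glutamine and lacking glucose, serum and bicarbonate.
2. Separate wells will receive vehicle or compound at 1, 5, 12.5, 25, 50 and 100 µM and be followed for 24 minutes.
3. Glucose will be injected to 1 g/L. A final injection of 2-deoxyglucose to 4.5 g/L will verify that the ECAR rise is glycolytic.
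4. All contrasts will use vehicle wells at the same time point. OCR before glucose will carry the most weight, since a decrease then cannot arise from blocked glucose import. OCR above vehicle after glucose is acceptable, because glucose itself can lower OCR in controls.
5. The comparison will be repeated with serum after 48 hours of treatment. Viability will be measured too, as there is limited evidence that WZB117 and inhibitor II are toxic in extended culture.
6. A dose will qualify if it suppresses most of the ECAR rise, preserves viability, and gives OCR equal to vehicle before glucose and no lower thereafter. Doses leaving the rise intact cannot test glycolytic dependence.

At qualifying doses, we will compare procollagen per viable cell with vehicle within each isolation, noting that other off-target actions are not excluded. If no dose qualifies, we will make no claim of glucose dependence from the compounds and will try glucose withdrawal with add-back as the first independent test.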